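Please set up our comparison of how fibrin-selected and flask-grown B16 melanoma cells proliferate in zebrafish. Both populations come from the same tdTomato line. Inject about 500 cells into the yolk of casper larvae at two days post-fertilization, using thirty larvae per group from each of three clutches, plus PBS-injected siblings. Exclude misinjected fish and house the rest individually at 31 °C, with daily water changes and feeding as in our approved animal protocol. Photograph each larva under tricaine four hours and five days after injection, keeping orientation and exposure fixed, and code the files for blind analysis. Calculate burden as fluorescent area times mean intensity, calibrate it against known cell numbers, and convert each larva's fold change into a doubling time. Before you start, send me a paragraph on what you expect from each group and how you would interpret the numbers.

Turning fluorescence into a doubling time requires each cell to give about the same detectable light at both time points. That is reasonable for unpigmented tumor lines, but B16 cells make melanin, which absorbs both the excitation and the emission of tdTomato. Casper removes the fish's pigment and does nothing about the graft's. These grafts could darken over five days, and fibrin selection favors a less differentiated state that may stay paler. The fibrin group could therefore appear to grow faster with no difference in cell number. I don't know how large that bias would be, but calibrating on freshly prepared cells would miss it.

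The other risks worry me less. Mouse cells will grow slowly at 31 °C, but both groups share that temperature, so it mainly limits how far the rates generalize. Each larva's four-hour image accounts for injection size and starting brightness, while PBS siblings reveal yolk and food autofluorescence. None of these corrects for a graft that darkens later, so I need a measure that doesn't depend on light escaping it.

Endpoint qPCR for tdTomato DNA in a subset would provide that. Yet even with a perfect final count, could I tell slow growth from fast growth followed by loss? Two time points cannot separate them. Logic only exposes that gap, and it took an experiment to suggest, on limited evidence, what can fall inside it: B16 burden in yolk can climb for about three days and then fall abruptly. Labs report differing curves, so daily images must establish whether ours does this.

Before starting, I'll send this: "I expect more early expansion from fibrin-selected cells, but either group may peak before day five, so a low final burden would not show failure to proliferate. I will photograph each larva daily and check by endpoint qPCR whether dim grafts have lost cells or merely darkened. In place of doubling times, I will compare net growth up to any peak and, separately, the fraction remaining afterward. If there is no peak, I will report overall fold change."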